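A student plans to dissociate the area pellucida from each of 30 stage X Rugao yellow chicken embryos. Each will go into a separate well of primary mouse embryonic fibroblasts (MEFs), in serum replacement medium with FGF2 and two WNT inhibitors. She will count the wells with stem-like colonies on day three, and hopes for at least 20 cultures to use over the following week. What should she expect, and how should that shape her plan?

**How many embryos are likely to give colonies?**
About three will. On primary MEFs, most cells differentiate, even with both inhibitors.

**Which change matters most?**
She should change the feeder. On the STO mouse fibroblast line, most or all embryos give colonies, although why is unknown.

**What should she set up?**
For these short-term cultures, which last about six passages, she should use inactivated STO in avian knockout serum replacement medium with 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2.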